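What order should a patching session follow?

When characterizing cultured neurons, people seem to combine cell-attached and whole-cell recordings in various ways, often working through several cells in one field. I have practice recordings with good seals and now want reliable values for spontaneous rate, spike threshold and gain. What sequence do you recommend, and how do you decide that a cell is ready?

**Best answer:** Judge readiness by the time since anyone last approached a cell in that area. Allow 5 to 10 minutes, with 10 as your default.

Getting a seal is a mechanical stimulus. It sends a calcium wave through part of the surrounding network, and participating neurons fire more readily for minutes afterward. A recording can thus look perfect while overstating excitability. Input resistance does not register the change, and loading the pipette with bath solution does not avert it.

Keep approach pressure low, release it, seal and set a timer. Any new attempt nearby, even a miss, means starting over. When time is up, record spontaneous activity and then inject current steps. Hold cell-attached logging to the same rule, and match the delay between groups.

This guidance comes from dense rat cortical cultures at room temperature and is untested in slices or warmer baths. To check yours, measure a rested cell, seal onto its neighbor, and remeasure after 2, 5 and 10 minutes. Judge recovery from the cells that slowly depolarized as the pipette arrived.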